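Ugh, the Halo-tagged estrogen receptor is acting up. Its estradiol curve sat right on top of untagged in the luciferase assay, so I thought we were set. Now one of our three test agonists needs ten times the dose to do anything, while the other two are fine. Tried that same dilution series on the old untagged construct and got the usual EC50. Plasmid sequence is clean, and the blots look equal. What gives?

My bet is the tag, since your controls largely clear the compound and expression level. Agonists stabilise the active receptor differently, so estradiol can tolerate a fusion that hampers a ligand with a weaker hold on helix 12. That is especially plausible if Halo is C-terminal, near the ligand-binding domain.

Run full curves of estradiol and the problem agonist on both constructs together, then work through these:

- If Halo is C-terminal, move it to the N-terminus with a flexible linker of 15 to 20 residues.
- If it is already N-terminal, it may be hindering AF-1, which partial agonists rely on heavily. A lower plateau than estradiol on untagged receptor would fit. Try a longer linker or the other end.
- Less likely, Halo is capturing the compound, mainly a concern if it has an alkyl halide. Preblock with a HaloTag ligand and wash. Restored potency would point to this.

To check whether the fusion itself matters, coexpress free Halo with untagged receptor. A normal curve implicates the attachment.

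If neither end works, use a small tag such as HA, or keep the untagged receptor for pharmacology. Validate any replacement with all four ligands, comparing both EC50 and maximum response, and hold off interpreting imaging or pulldowns with that agonist on the current fusion.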